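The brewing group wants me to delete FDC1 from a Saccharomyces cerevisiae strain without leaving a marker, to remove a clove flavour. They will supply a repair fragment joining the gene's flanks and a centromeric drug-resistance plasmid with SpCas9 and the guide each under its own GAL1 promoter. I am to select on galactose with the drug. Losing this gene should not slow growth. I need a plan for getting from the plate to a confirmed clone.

My instinct would be to take the fattest colonies, since the deletion should be harmless. With two GAL1 promoters, that is a poor guide. They recombine, dropping the Cas9 cassette and retaining drug resistance, and cells with that shortened plasmid form large colonies. For insertions, about one large colony in twenty is edited, against up to nine in ten small ones with a good guide. I expect the same bias for my deletion, though the proportions could differ.

One workable schedule is 4 days at 30°C on selective plates with 20 g/L galactose, followed by patching small colonies on the same medium for 1–2 days at 30°C. I will run PCR across FDC1, look for the shorter product and sequence it. If none of the small colonies is edited, I will question the guide, since careful picking cannot make up for a bad one.

A harmless edit will let the cells grow normally once the plasmid is lost. The brewers will get a sequenced, plasmid-free clone from a small colony.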